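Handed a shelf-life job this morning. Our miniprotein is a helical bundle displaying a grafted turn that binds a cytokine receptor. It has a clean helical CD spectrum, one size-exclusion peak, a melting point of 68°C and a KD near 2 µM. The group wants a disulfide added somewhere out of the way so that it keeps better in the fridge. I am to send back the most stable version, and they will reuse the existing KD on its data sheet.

Can that KD really carry over? Only if the crosslink leaves the turn's presentation alone, and nothing in this folder tells me that. CD reports helicity and the column reports size. A bundle with slipped helices could pass both.

Roughly, apparent KD = intrinsic KD / f, with f the fraction shaped correctly for binding. If f were 0.05, there would be twentyfold to gain in a protein that looks fully folded. Helices are stiff, so an out-of-the-way bond could move the turn from the opposite end. The data sheet might then be wrong by over an order of magnitude.

I'll make three versions. One will join the far ends of the two helices carrying the turn, using scaffold residues only. Another will sit by the graft junctions, and the last will fasten the turn to the remaining helix. Each gets its own titration alongside the parent, once I've excluded covalent dimers. I'll rank on affinity and off-rate, then check storage.

The support for this is slim, so I won't predict the winner. I will measure all three.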